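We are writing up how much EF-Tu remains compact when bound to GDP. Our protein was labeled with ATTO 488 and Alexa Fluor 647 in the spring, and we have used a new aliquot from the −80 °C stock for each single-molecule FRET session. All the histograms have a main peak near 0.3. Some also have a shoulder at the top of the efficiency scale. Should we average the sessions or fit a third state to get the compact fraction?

Histograms like these can arise when labeled EF-Tu is frozen and thawed. Some aliquots develop a population at efficiency 0.9–1 while others look normal, even after flash-freezing in 25% glycerol. The cause is unknown, and your shoulder alone does not prove this happened. However, averaging would retain any bias, and a third state might describe only storage. A spurious fraction f turns a true compact fraction p into f + (1 − f)p.

Settle the question with protein that has never been frozen after labeling.

1. Book the microscope, then label a small amount of recently purified protein just beforehand. Store it in darkness on ice and use it as soon as you can.
2. Calculate where your states belong with E = 1/[1 + (R/R₀)⁶]. For R₀ = 53 Å, a compact separation of 41 Å gives about 0.82, so its upper tail can overlap the shoulder. This is why simply deleting the highest bursts fails.
3. Prepare separate samples with GDP and a nonhydrolyzable GTP analog, using 0.5–1 µM protein and 10 mM nucleotide. Allow two hours at 37 °C, since freshly added GDP also gives an elevated compact fraction.
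4. Bring each to 50–100 pM in buffer with 1 mM nucleotide and 0.1 mg/mL BSA, and record replicates. The analog should increase the compact population.
5. Using only doubly labeled molecules, find the proportion above 0.9 in fresh GDP samples. Compare each old session prepared the same way with that value. Where the excess is larger than the scatter among fresh replicates, repeat the measurement with newly labeled protein.
6. Report a value reproduced in at least three measurements from two purifications.

From now on, treat the spring stock as a backup, and require every thawed tube to pass this GDP comparison. Run it at the start of sessions with unfrozen protein too, since its useful lifetime is unknown.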